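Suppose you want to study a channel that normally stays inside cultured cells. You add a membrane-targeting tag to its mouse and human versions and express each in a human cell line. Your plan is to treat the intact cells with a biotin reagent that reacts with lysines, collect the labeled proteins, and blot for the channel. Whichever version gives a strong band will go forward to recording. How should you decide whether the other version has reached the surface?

You will be tempted to call a faint band poor trafficking. But a band requires both a protein at the surface and a lysine that the reagent can reach.

Consider mouse TMC1-mCherry with a Fyn lipidation tag. In PIEZO1-knockout HEK293T cells, it labels weakly with Sulfo-NHS-SS-Biotin, although imaging, fractionation and mechanosensitive currents place it at the surface. Fyn-tagged human TMC1 and mouse TMC2 both label well, so even a close relative can mislead you. We don't know how far this extends to other cells or reagents, which is why you check your exact construct.

First, look for free extracellular lysines in its predicted structure. Second, if you have a version of the same protein, from the same species, that is known to reach the surface, confirm that it labels.

Third, and this matters most, biotinylate and image your construct beside a control that stays inside the cell. Coexpress a plasma membrane marker such as EGFP-CAAX, take confocal images, and calculate the Manders coefficient as the fraction of marker signal overlapping your protein. For Fyn-tagged mouse TMC1, expect about half on average, against 1% or less without the tag. Please don't read that as half the protein being at the surface. Nor does overlap prove insertion.

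Fourth, confirm the imaging by isolating plasma membranes and blotting them. The retained control will give a band too, so look for a relative increase.

Now you can decide. If biotinylation clearly separates construct from control, keep using it. If neither biotinylation nor imaging does, suspect poor delivery. If only imaging does, keep the construct while you confirm by fractionation, and stain an extracellular epitope on intact cells if your argument requires actual insertion.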